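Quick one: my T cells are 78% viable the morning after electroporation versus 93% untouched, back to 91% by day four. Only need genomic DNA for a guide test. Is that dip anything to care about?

No, that's a normal dip after electroporation, and 91% by day four means they've recovered. Go ahead and harvest, since editing has largely plateaued by then.

- Pellet 100,000 to 500,000 cells and wash once in PBS. A quick lysis extract is fine for PCR.
- Take the untouched cells too, as you'll need a control trace from the same donor.
- Amplify about 500 to 700 bp, with the cut at least 150 bp from the sequencing primer, then Sanger sequence and analyse with ICE or TIDE. Use amplicon sequencing if you need to separate closely matched guides or detect editing below about 5%.

Freeze a spare pellet of each in case the PCR needs repeating.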